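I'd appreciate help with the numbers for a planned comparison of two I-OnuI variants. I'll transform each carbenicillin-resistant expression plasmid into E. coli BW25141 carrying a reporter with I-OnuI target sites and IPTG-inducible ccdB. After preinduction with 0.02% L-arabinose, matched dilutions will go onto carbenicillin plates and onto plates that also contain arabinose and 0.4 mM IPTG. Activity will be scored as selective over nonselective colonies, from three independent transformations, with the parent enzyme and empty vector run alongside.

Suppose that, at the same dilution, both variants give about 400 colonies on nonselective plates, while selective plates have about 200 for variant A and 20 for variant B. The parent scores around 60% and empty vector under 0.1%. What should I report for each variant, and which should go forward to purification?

The arithmetic gives me 200/400 for A and 20/400 for B. If I imagine purifying A and finding that it cuts no better than B, despite good controls, what could have happened?

Background escape is the first candidate, since cells can lose the reporter or mutate ccdB. But the empty vector measures that at under 0.1%, or less than one colony in 400. Escape would have to rise more than fiftyfold to explain B and five hundredfold to explain A, repeatedly across independent transformations of the same reporter strain. I can dismiss that.

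What the empty vector can't see is protection by a protein that binds without cutting. For that to work, bound enzyme would have to shut down ccdB expression or interfere with reporter replication well enough to rescue half the cells. On a multicopy reporter with an induced, potent toxin, that is demanding unless the sites lie in the promoter or another critical control region, and nothing here suggests that they do. Cleavage followed by degradation of the linearised plasmid is much the simpler explanation. A catalytically dead enzyme would test this directly, but I wouldn't delay purification for it.

The other thing the controls can't see is a difference in expression or folding between the variants. That could contribute to the gap, so I wouldn't translate tenfold survival into a tenfold catalytic rate. It hardly changes the choice, because a variant that yields more active enzyme in E. coli is also the better purification candidate.

I would report about 50% survival for A and 5% for B, with the spread across the three transformations, beside 60% for the parent and under 0.1% for empty vector. A has roughly parental activity in this assay, while B is much weaker but clearly above background. A should go forward to purification, where cleavage can be measured at known enzyme concentrations.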